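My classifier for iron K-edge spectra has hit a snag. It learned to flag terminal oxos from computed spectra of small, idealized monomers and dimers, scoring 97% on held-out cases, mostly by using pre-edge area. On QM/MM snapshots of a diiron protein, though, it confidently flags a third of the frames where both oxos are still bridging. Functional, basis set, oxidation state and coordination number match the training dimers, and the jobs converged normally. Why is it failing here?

Most likely, your classifier has learned to detect a distorted iron site. Pre-edge area mainly reflects 4p mixing into the 3d orbitals, which grows with short bonds and loss of inversion symmetry. In idealized models, a terminal oxo may be the only thing producing much of it. In a protein, unequal bridge bonds and thermal distortion can do so too. With both bridges pulled toward one iron, a closed diiron(IV) core's calculated area can rise severalfold, into the terminal oxo range. Your held-out cases share the idealization, so the 97% never tested this.

How often this happens is uncertain. The quickest check is to plot pre-edge area for each iron against its shortest oxo distance and the difference between each oxo's two iron distances, marking the flagged frames.

- If flags track asymmetry while both bridges remain intact, the training set is too narrow. Add thermally distorted dimers and QM/MM frames from both classes, especially bridged cases with strong pre-edges. Symmetrizing a few flagged cores and recalculating should confirm the cause.
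- If flagged frames have one distance near 1.65 Å and the other beyond roughly 2.2 Å, the oxo is effectively close to terminal, and your labeling cutoff is too generous. Check bond orders, then add an intermediate class or predict the distances directly.
- If flags don't track geometry, compare local spins and magnetic coupling with the training dimers, since normal convergence can still give the wrong broken-symmetry state. Restart any outliers by flipping spins from the high-spin solution. Also check that broadening, energy shift and normalization per iron match, and rerun a few frames without point charges to test the embedding.

When retraining, include pre-edge position and shape as well as area. Hold out whole trajectories or ligand families, because neighboring frames are near duplicates and will inflate the score. If the goal is to classify experimental data, also test on ensemble averages, since a measurement never sees a single snapshot.

If the classes still overlap, the pre-edge alone can't make the distinction, so let the model return an uncertain result. Before assigning a real sample, add EXAFS, where opening the core should lengthen the iron-iron distance, and Mössbauer, where a persistently lopsided core should give different isomer shifts. An intense pre-edge, a long distance and one narrow doublet together support an open core. Two doublets don't settle it, since open cores can also have inequivalent irons.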